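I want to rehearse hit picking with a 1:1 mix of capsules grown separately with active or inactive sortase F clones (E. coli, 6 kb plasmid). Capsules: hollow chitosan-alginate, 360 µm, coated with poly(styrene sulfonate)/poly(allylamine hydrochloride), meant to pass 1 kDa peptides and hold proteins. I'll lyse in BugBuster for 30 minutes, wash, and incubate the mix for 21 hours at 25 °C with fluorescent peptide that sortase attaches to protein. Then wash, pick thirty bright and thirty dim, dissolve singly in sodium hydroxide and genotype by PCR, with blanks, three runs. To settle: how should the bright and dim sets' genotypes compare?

Brightness will predict genotype provided that the enzyme, its labelled product and the plasmid all stay in their original capsule. After lysis, the peptide diffuses in, and active sortase attaches it to proteins too large to leave. The final wash removes free peptide, so active capsules stay fluorescent and inactive ones fall to background.

The step to think about is the 21 hours that both types spend together after lysis. If plasmid escaped or moved between capsules, PCR could fail or return the wrong genotype. However, a 6 kb plasmid is roughly 4 MDa and on the order of a hundred nanometres or more across, compared with tens of kilodaltons and a few nanometres for a typical protein. A wall that holds proteins will hold the plasmid, and its polycations would tend to bind DNA as well. Anything released by a broken capsule is diluted in the bath and reduced by washing, whereas each colony supplies its own capsule with roughly a hundred thousand plasmid copies or more. Stray template should therefore be far outnumbered. Brief alkaline treatment denatures DNA but leaves it amplifiable after neutralisation or dilution, and the blanks will reveal contamination during handling.

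Small departures from perfect agreement are normal. An active clone with a small colony may look dim, and any capsule without a colony will be dim and should give no product. Because the clones were grown separately, no capsule starts out containing both.

The two sets should separate clearly in all three runs. All or nearly all of the thirty bright capsules should carry active sortase F, and the dim capsules that amplify should be predominantly inactive, compared with about fifteen of each genotype expected from thirty random occupied capsules.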